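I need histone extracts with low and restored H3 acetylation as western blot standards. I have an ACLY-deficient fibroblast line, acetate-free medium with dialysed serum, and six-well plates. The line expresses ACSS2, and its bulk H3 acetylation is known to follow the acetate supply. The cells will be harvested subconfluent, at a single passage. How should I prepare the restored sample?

Acetate carried in with serum could spoil the low standard, but dialysis takes care of that.

The obvious method replaces a missing supply with the same metabolite from another route. That can fail when a process depends on where its substrate is made. This is probably why ACSS2 plus acetate worsens ciliated differentiation in airway basal cells short of citrate export, although ACSS2 raises total acetyl-CoA. There, restoring citrate through an uptake transporter gives partial rescue.

For that problem to reach me, my endpoint would have to be one that acetate cannot support. But I need only bulk H3 acetylation, and substitution is established for that outcome in this very line. I am asking nothing about fate.

So acetate it is. I'll split one culture, give half the wells sodium acetate at the line's usual dose, extract histones in parallel, and load equal amounts of total H3.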